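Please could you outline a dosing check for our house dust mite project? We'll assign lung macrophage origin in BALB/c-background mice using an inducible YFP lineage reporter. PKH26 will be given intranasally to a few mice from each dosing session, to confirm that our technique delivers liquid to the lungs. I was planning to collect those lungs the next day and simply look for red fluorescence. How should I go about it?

Your simple fluorescence check is enough. More elaborate controls are needed when PKH26 itself is the evidence that a cell is a resident macrophage. In dust-mite-challenged BALB/c mice, cells gated as dendritic cells temporarily become positive, which makes that inference risky. Your origin assignments come from YFP, and dye in any lung cell shows that the dose arrived.

1. Prepare the dye according to your usual protocol. Use the same operator, anesthesia, posture and volume as for the experimental doses, so that the check represents your real technique.

2. Give one or two comparable mice vehicle without dye. Lung tissue has its own fluorescence, so you need a background reference. Use reporter mice here too, which accounts for any YFP detected in the red channel.

3. Collect the lungs the next day as planned. Separate them from the trachea and esophagus so that dye lodged higher up or swallowed is not scored as lung delivery. Protect the tissue from light.

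4. Prepare a cell suspension from each lung with your normal digestion, handling dyed and undyed samples alike. Process the left and right lungs separately if you want to know whether both received liquid.

5. Run all samples at identical cytometer settings, with single-color controls to compensate between YFP and PKH26. Gate intact single cells and place the red threshold using the vehicle sample. You need no antibodies to identify the positive cells.

6. Record delivery as successful when there is a clear population above background. If a lung looks like the vehicle control, review the dye preparation and instillation technique, then repeat the check.

This purpose calls for no dendritic cell panel or additional challenge-week harvest. Go ahead with the next-day check, and base your conclusions about macrophage origin on the lineage reporter.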